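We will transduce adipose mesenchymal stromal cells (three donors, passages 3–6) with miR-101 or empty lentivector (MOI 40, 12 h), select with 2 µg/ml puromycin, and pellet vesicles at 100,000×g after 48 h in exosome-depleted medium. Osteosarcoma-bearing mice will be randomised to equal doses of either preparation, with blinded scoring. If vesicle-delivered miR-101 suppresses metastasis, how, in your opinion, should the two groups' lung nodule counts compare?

Mice given the miR-101 vesicles should have fewer lung nodules than mice given the empty-vector vesicles. The size of the reduction cannot be predicted from the design, since it depends on how much miR-101 is packaged and reaches the tumour cells.

One might ask whether transduction at MOI 40 and puromycin selection could shift the stromal cells' identity or differentiation capacity, and with it their vesicles. They could to some degree, but both sets of producer cells undergo the same transduction, selection and harvest, so any such drift is shared. To obscure the comparison, it would have to affect one arm preferentially or largely abolish vesicle delivery, and nothing here suggests either. The systematic difference between the preparations is miR-101 overexpression.

The rest of the design supports that comparison. Three donors guard against a peculiarity of one culture, equal dosing prevents vesicle quantity from explaining a difference, and randomisation with blinded scoring protects the counts from bias. A lower count in the miR-101 group is the appropriate prediction and would support the hypothesis.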